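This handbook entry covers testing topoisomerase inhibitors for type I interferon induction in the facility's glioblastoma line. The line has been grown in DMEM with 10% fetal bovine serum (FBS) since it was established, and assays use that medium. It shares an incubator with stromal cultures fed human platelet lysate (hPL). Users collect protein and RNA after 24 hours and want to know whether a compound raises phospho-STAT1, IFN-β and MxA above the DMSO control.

Vehicle wells can be stimulated before dosing when cells grow in hPL, which can activate interferon signalling. This line has only ever grown in FBS, so no medium change or hPL comparison is needed. Follow the standard procedure.

1. Seed all wells at equal density in the usual medium, using one FBS lot, so that growth conditions match.
2. Give control wells the same final DMSO concentration as treated wells, so that solvent effects are not credited to the drug.
3. Include added interferon to show that STAT1 and MxA respond, and transfected poly(I:C) to show that IFN-β can be induced. These make a negative result interpretable.
4. Harvest all wells together. Blot phospho-STAT1, total STAT1 and a loading control to distinguish activation from changes in protein amount.
5. Subtract reference gene Ct from target Ct, then subtract the vehicle's ΔCt, and report 2^(−ΔΔCt). The matched vehicle is the appropriate baseline here.
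6. Repeat in three independent cultures, because wells from one flask do not capture variation between cultures.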